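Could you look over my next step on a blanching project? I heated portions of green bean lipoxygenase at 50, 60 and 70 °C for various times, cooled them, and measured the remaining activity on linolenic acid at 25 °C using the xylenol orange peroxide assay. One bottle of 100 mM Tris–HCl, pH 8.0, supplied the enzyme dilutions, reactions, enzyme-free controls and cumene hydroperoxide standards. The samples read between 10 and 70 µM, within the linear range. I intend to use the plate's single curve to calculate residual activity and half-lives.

Your plan is sound. What I look for with this assay is a change of buffer, pH or product among the samples being compared. Any of those can shift the color obtained per mole, sometimes about twofold, however acidic the final mixture is, and each condition then needs matched standards. Here everything came from one bottle, with one substrate. Although Tris changes pH when heated, it returns on cooling, so your samples all met the reagent in the same state.

1. Convert the readings with your existing line, using (sample absorbance − enzyme-free absorbance) / slope.
2. Obtain an initial rate for each portion, including an unheated one.
3. Express each heated rate as a fraction of the unheated rate. The difference in response between cumene and linolenic hydroperoxides cancels in this ratio.
4. At each temperature, plot the natural logarithm of that fraction against heating time. If the plot is straight, its slope is −k, and the half-life is 0.693/k.

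You need no further calibration for this comparison.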